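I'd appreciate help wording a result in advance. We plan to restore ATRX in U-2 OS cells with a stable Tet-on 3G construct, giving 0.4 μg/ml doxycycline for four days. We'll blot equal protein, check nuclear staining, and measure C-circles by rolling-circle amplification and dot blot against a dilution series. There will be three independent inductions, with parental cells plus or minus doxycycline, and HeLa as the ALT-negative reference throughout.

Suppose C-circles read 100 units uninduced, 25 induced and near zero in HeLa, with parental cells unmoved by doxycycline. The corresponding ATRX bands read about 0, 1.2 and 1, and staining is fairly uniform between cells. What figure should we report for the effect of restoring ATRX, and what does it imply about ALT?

With HeLa near zero, we have essentially no background to subtract, so going from 100 to 25 is a 75% fall, read against our dilution series.

Could that be an overexpression artefact? We would worry if ATRX were several times its natural level, but we have about 1.2 times the HeLa amount. HeLa is only one benchmark, yet a 20% difference is well within ordinary variation between lines. The fairly uniform staining also shows that this average isn't hiding a few very high expressers. Doxycycline itself would have to lower C-circles in parental cells to explain the result, and it doesn't.

We can therefore write: "Restoring ATRX to approximately the level found in HeLa cells reduced C-circles in U-2 OS cells by 75% (fourfold) after four days, whereas doxycycline alone had no effect." We add the variation across the three inductions. This supports substantial suppression of ALT by near-physiological ATRX. The remaining 25% is above the ALT-negative reference, so we shouldn't say that ALT is abolished, and any claim about telomere maintenance would need longer follow-up.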